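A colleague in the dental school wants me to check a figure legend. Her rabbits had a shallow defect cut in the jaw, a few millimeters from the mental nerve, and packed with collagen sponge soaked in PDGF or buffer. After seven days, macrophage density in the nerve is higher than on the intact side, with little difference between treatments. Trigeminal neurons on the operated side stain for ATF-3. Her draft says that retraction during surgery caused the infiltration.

What would retraction alone look like? It might produce this much ATF-3 with fewer macrophages, so the stain cannot support her claim. Both treatments included collagen, which even with plain buffer can attract macrophages to a nerve it seems not to touch. Support for that is slim and may not carry over to rabbits. To find out, I'll suggest the same operation with the defect left empty, then calculate buffer-sponge density minus empty-defect density. For now, her legend should say that the sponge probably contributed and that its share is unknown.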